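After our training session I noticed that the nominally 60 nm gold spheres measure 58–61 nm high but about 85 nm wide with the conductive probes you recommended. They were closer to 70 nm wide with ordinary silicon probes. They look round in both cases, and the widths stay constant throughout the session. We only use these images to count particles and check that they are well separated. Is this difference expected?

Yes, that's expected, and your images are fine for counting particles and checking their separation.

An AFM image combines the shape of the particle with that of the tip, because the side of the tip touches a sphere before the apex reaches it. Conductive probes are usually blunter, since their coating typically brings the tip radius to 20–30 nm or more, compared with under 10 nm for bare silicon. That makes particles look wider while leaving their height essentially unchanged.

Your heights of 58–61 nm match the nominal size, and the round shapes and steady widths suggest that the tip is staying in good condition. If you ever need to quote a diameter, use the height.

The only practical difference is that very close neighbours will merge a little sooner with the broader tip. Any pair with flat substrate visible between them is truly separate, and a touching pair will usually look elongated or show two peaks. For automated counting, a height threshold of around 30 nm works well with either probe, although any area filter may need adjusting for the larger footprint.

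You can carry on as you are. If you aren't also taking electrical measurements, the ordinary silicon probes are cheaper and will resolve crowded areas slightly better.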